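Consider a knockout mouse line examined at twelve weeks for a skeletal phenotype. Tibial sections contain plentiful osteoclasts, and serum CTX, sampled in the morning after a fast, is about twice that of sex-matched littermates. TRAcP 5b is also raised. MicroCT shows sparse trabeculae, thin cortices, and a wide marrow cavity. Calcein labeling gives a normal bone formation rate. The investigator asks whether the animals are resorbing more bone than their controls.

A hasty report might say that each osteoclast is hyperactive, which these data do not establish. Serum CTX reflects collagen breakdown across the skeleton, and more cells working at an ordinary pace would also raise it. The question here concerns total resorption, however, and CTX is suited to that.

The marker can point the wrong way in mice with dense, osteoclast-rich bones. There, an enlarged surface probably carries enough poorly functioning cells to elevate CTX while bone accumulates, and a direct resorption assay is needed. These mice have sparse trabeculae and thin cortices. They have no excess bone for failed resorption to explain.

Proceed with the ordinary analysis. Treat each mouse as one observation, compare log CTX between genotypes while accounting for sex and litter, and report the fold change with its confidence interval. Present osteoclast counts, TRAcP 5b, and the scans alongside it. If the interval lies above one, conclude that total resorption is increased. With formation normal, this is a reasonable explanation for the low bone mass.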